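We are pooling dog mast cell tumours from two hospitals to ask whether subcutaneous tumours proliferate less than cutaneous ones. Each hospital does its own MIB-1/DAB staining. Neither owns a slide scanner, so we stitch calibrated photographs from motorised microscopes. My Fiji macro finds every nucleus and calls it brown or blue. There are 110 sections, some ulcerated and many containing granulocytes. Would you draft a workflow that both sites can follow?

The most important change is to replace the brown-or-blue decision with intensity classes. Eosinophils and neutrophils frequently carry a light, nonspecific deposit, which your macro would read as proliferation. Reactive stroma labels too. Since most mast cell tumours cycle slowly, these bystanders can be called positive more often than the tumour cells and raise the percentage. They also raise total positive density.

Have both sites work as follows.

1. Trace the entire tumour on each mosaic. Subtract ulcerated surface, adnexa, large vessels and lymphoid aggregates.
2. Rate the infiltrate against tumour cell numbers: negligible is under 1%, mild is 1–10% and marked is over 10%.
3. Make the macro read average DAB from the middle of each nucleus, away from surrounding colour.
4. With 0 darkest and 255 lightest, provisionally call values under 70 strong, 70–120 moderate, 120–170 weak and over 170 negative.
5. Exchange inflamed slides and compare intensities across both protocols and cameras. Only fix the boundaries once the strong class rejects identifiable granulocytes and retains convincingly labelled tumour nuclei at each site.
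6. Calculate your endpoint as strong nuclei divided by traced area in mm². Archive percent positive and all four counts, because the endpoint sacrifices paler proliferating cells.
7. Review overlays where granulocytes cluster, and check against manual counts. Run the subcutaneous versus cutaneous comparison with and without markedly inflamed tumours, marking their scores as unreliable.

If one hospital's protocol leaves granulocytes unstained, they will dilute its percentages instead, and the restriction will help less there. Describe the endpoint as probably enriched for tumour cells, since confirmation requires double labelling such as KIT with Ki-67. Published manual hotspot cutoffs will not carry over to your mosaics.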